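"No worse than saline, so harmless to skin" is a tempting verdict on an injection tested in horses. But shaving and antiseptic scrubbing can ulcerate the skin microscopically at every site, controls included. Damage from the formulation may be lost in that background, and untouched skin is needed to show what healthy looks like. In general, two groups can match because both are injured.

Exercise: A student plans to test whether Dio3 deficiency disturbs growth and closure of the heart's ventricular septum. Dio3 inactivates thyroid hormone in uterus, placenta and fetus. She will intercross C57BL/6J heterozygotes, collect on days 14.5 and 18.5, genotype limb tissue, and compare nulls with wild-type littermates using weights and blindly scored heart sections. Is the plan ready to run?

Solution: No group stands outside the conditions that produce the mutants, so any harm from those conditions will be counted as normal. The intercross pregnancy is the prepared skin, the nulls are the test sites, and their wild-type littermates are the saline sites. Nothing represents untouched skin. Unlike scrubbing, however, the shared influence is part of the biology she wants to measure.

Wild-type Dio3 littermates can be light and have heart defects at day 14.5, while by day 18.5 intercross fetuses tend to be heavier than normal. Altered hormone exposure is the suspected cause. Her design could miss both weight shifts and understate the heart phenotype.

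Before starting, she should add concurrent wild-type × wild-type matings for each age, from the same colony and matched for age and parity. She should retain four groups: the three intercross genotypes and the offspring of wild-type parents. Analysing each age separately, with litter as a random effect, she should compare nulls with wild-type littermates for the fetal genotype effect, and the two wild-type groups for the effect of the cross.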